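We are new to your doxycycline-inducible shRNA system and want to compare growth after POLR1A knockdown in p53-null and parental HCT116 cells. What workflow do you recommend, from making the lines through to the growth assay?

I recommend making stable pools with two or three independent POLR1A hairpins and a non-targeting control in each background, then comparing each pool with and without doxycycline. These starting conditions assume a lentiviral vector carrying both the Tet regulator and puromycin resistance, so check your vector map.

- Start with matched, low-passage, mycoplasma-free cells in tetracycline-free serum. Confirm p53 status by blotting for p53 and p21 after 24 hours with 10 µM nutlin-3.
- Transduce both lines in parallel at an MOI around 0.3 with 8 µg/mL polybrene, to favor single integrations.
- After 48 hours, select at the puromycin dose from your kill curve, usually 1 to 2 µg/mL, until untransduced cells are dead. Freeze stocks early, because leaky knockdown of an essential gene selects for poor responders.
- Titrate doxycycline from 10 to 1,000 ng/mL and blot for POLR1A at 48, 72 and 96 hours. Choose one dose giving strong depletion and a lower one that only modestly slows parental growth, because severe loss of an essential gene may stop both lines and hide a difference. Match depletion between backgrounds at each level, since unequal knockdown can mimic p53 dependence.
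- Confirm reduced Pol I activity by qPCR for 47S pre-rRNA, normalized to a stable mRNA rather than 18S.

For growth, seed about 1,000 cells per well in 96-well plates, with four to six wells per condition and PBS in the edge wells. Add doxycycline the next day, refresh it every 48 hours and image daily for six days, or until controls approach confluence. Finish with a nuclear count, since arrested cells can enlarge and distort confluence, MTT and ATP readings. Without an imager, count cells from 12-well plates. A 10 to 14 day colony assay is better if the effect develops slowly.

Run three independent experiments and compare population doublings relative to each pool's uninduced control, testing for an interaction between genotype and doxycycline. Expect both backgrounds to slow, probably with stronger p21 induction and arrest in parental cells. If both stop growing at both doses, try weaker induction before concluding that p53 makes no difference. If growth resumes late, repeat the POLR1A blot, because cells that escape knockdown quickly take over.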